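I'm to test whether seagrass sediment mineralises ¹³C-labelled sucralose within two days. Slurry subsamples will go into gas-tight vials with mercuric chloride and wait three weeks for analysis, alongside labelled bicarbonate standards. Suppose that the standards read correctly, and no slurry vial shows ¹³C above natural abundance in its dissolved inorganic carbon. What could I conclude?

Cells and unused substrate will spend far longer together in the vials than in the experiment. Any reaction that isn't fully halted carries on through such a wait. Metronidazole residues in refrigerated eggs, for instance, dwindle by an unknown route until a positive egg can test negative.

Could my negative be false too? Even heavy mercury dosing may leave sediment cells respiring. For a rate, I would freeze paired aliquots and reject vials holding more label than substrate loss explains.

But the egg assay measures what disappears, and mine measures what accumulates. Survivors could only add ¹³CO₂ to a sealed vial. If there is none after incubation plus storage, there was none after incubation alone. I'll run the plan as written and, given that result, report no detectable mineralisation in two days under these conditions.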